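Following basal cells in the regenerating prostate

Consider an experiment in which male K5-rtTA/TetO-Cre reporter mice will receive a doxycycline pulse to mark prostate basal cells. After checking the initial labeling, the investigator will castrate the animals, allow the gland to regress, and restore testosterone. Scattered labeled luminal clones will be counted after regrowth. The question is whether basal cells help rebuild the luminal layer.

A labeled clone arises whenever Cre recombines the reporter in a cell that then divides. The label does not record when this happened. In K14-rtTA/TetO-Cre females, for example, induced virgin mammary glands show purely basal labeling, but lactating glands contain small luminal clones even without doxycycline. If pregnancy causes this by loosening control of the keratin promoter, other hormone-driven growth might do something similar.

Inspection before castration cannot settle the matter for K5-rtTA. Several never-induced males of the full genotype must undergo the same castration, testosterone replacement and collection schedule. Count luminal clones per amount of epithelium in matching lobes, treating each male as a replicate. Record labeled basal neighbors too, since their absence favors recombination in the luminal lineage.

Matching frequencies are best read as leak. A clear excess supports basal origin once luminal labeling during the pulse is excluded and an independent trace concurs. The investigator should therefore reserve undosed littermates and take them through the entire regression and regrowth cycle.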